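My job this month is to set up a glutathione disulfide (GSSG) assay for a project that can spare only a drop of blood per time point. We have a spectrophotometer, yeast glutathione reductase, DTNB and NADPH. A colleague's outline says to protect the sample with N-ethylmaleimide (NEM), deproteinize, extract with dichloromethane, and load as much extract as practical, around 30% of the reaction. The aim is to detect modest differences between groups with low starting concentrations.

The solvent is my biggest decision. NEM must come out because it inhibits the reductase, but at this loading dichloromethane itself costs about half the rate, probably by dissolving in the aqueous layer. Chloroform and ethyl acetate cost more. Matched standards would remove the bias without giving me back any signal. I'll use 1-octanol, which barely enters water and retains about 95%.

I'll immediately dilute 15–20 µL of blood about tenfold in hypotonic buffer with 2–2.5 mM NEM. Smaller samples lose precision. After two minutes, I'll add trichloroacetic acid to 1.5–2% and centrifuge. I mustn't linger, because NEM slowly modifies GSSG.

Next I'll shake 150 µL of supernatant with 750 µL of octanol for two minutes, spin for 30 seconds at 10,000 × g, and discard the upper layer. Three rounds in all should leave 0.2³ of the NEM, or under 1%. Nothing needs evaporating.

The aqueous layer goes into 350 µL of 0.2 M phosphate, pH 7.4, plus 5 µL of 2 M Tris base. I'll confirm the pH on a mock extract. After adding DTNB and NADPH to 0.15 mM each, I'll start with reductase at 0.2 U/mL final and follow A412 for two minutes. Everything stays at one temperature, since a single degree shifts the rate by several percent.

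My calculation is GSSG = (sample slope − blank slope)/calibration slope, followed by dilution correction or normalization to hemoglobin. Standards get the full procedure, because even neutralized acid inhibits.

Before starting, I'll compare a processed standard with GSSG in plain buffer. If it is much slower, I'll test acid alone, acid plus solvent, and then both with NEM. I want my lowest standard running at least three times as fast as the blank. I'll also check linearity for each enzyme lot, and verify precision and spike recovery if I use nonhuman blood or another enzyme source.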